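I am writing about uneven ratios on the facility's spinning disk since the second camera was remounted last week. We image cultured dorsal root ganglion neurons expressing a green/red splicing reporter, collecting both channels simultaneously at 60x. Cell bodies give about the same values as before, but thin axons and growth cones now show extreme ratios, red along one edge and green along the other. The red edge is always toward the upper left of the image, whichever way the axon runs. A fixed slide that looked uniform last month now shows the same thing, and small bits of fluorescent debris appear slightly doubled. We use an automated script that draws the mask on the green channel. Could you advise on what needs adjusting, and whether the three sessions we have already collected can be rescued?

The two cameras are almost certainly out of register, and your three sessions should be recoverable. A small diagonal offset produces fringes with a fixed direction and doubles debris, while barely affecting large cell bodies. The green mask adds bias by missing the displaced red signal.

Before anyone touches the mount, image 0.1 or 0.2 µm multicolor beads, such as TetraSpeck, across the field with your usual objective, dichroic and binning. Take a z-stack to check that both cameras also share the same focus. Then ask the facility to realign the camera, and collect fresh beads at each session.

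For the existing data, use the beads imaged before realignment to fit an affine transform, which covers shift, rotation and scale. Fiji's Descriptor-based registration plugin can do this. Apply it to copies of the raw red images, subtract background, and redraw the masks on the sum of both channels. Calculate ratios from summed intensities per region, as pixelwise ratios amplify residual error.

The fixed slide should look uniform again, and debris should appear single in every session. If the camera moved between sessions, register each separately using that debris. If one channel was also out of focus in single-plane images, keep the cell body values and reacquire the axons and growth cones, using sequential imaging on one camera if necessary.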